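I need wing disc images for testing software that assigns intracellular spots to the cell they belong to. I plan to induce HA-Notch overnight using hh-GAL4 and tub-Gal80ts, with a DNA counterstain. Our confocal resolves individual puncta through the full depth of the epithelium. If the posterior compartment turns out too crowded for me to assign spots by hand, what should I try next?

Best answer: Poor resolution is the usual suspect, but you can already resolve puncta at every depth, so sharper optics are unlikely to tell you which cell owns them.

Look instead at when you sample. You are waiting until an inducible system is fully on, although your purpose needs only a few responding cells. Release from repression is probably staggered between cells, so a short induction can reduce how many are labelled, where you might expect it merely to dim them all.

Overnight, the neighbours of your first responders catch up and surround them with spots. Dismissing short inductions as blank would cost you the easiest images to annotate.

In this very system, two hours of release from Gal80ts gives detectable HA-Notch in single, well-separated posterior cells. The new protein sits in endoplasmic reticulum puncta around each nucleus, so ownership should be clear.

Raise larvae at 18 °C, give them two hours at 29 °C, and fix immediately. Collect full-height stacks at high magnification, taking background from the anterior compartment. Verify the spots with calnexin before naming them, since they resemble endosomes. Prepare spare discs, as the responding fraction is not established. For a second test set that includes endosomes, chase the same pulse for four hours at 18 °C and confirm with Rab5 or Rab7.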